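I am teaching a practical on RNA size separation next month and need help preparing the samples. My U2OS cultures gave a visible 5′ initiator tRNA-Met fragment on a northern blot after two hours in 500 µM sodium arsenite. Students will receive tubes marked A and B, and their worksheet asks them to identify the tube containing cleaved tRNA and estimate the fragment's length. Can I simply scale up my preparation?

The thing to check is what the students must conclude. If they were asked whether oxidation cuts tRNA, arsenite could mislead them, as its effect survives the antioxidant N-acetylcysteine. It liberates RNases from their inhibitor RNH1 without detectably disabling the ligase RTCB, and hydrogen peroxide does the reverse. For such a lesson you would use menadione, at 100 µM for two hours, which does both and loses its effect with the antioxidant.

Your worksheet asks only about presence and length, so scale up what you have.

Keep the cell density, dose and timing unchanged, and grow an equal number of untreated dishes. Extract by a method that retains small RNA, match the concentrations, and freeze single-use aliquots at −80 °C. Have students run both tubes beside a ladder on a urea polyacrylamide gel, blot them, and read the size from a plot of log length against migration.

Experience with these stressors is uneven across labs, so test one thawed pair from the new batch on the classroom equipment beforehand.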